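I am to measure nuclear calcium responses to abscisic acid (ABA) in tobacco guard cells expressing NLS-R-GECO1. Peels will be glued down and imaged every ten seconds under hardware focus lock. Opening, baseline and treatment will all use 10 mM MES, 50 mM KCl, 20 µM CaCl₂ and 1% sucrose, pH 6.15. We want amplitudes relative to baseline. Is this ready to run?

The obvious fear is nuclei drifting out of focus, but the glue and focus lock cover that.

What bothers me more is that my "resting" state is itself a treatment, with nothing to show that it leaves cells at rest. When a reference already moves the readout in the expected direction, the real effect looks smaller. I remember this from E. coli, where adding the inducer anhydrotetracycline at inoculation can slow even cells carrying an empty vector, for unknown reasons. Beside that sluggish control, a growth-inhibiting protein seems harmless.

My empty vector would be the opening buffer. If it excites nuclei, I will subtract an inflated baseline and then divide by it, and could report that tobacco barely responds to ABA.

There is a specific suspect. In Arabidopsis guard cells, 20 µM CaCl₂ is enough to set nuclear calcium fluctuating despite 50 mM KCl, and leaving it out quiets them. I can't assume the same of tobacco, so a pilot comes first.

I'll open stomata for three hours in light in the full recipe, then record for 45 minutes with and without CaCl₂, including a vehicle-only switch. If calcium is responsible, only the traces without it should stay flat. In that case I'll take my five-minute baselines without added calcium, deliver ABA in the same solution, and confirm that the cells still respond.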